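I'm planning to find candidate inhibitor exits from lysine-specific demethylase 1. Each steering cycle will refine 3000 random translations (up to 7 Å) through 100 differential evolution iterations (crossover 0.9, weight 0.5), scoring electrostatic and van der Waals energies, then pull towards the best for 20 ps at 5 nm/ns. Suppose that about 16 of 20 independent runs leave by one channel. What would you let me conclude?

Let's sit where the inhibitor sits. Every 20 ps, the search surveys our surroundings and picks a favourable direction. The spring's anchor then moves 1 Å, nearby water and side chains adjust a little, and the search looks again.

Could that direction be an accident of an unfinished search? We are searching only three coordinates. A sphere of radius 7 Å holds about 1,400 cubic ångströms, so 3000 candidates start roughly 0.8 Å apart, before some 300,000 further trials refine them. A basin would have to be extremely narrow to escape that, and it would hardly make a useful passage. An occasional poor choice also costs us only 1 Å before we choose again. Poor convergence is very unlikely to explain 16 matching exits.

Now, what do we experience on the way out? We leave in around a nanosecond, whereas a real inhibitor may wait milliseconds or much longer. Slow loops and domains have no time to open, so we meet essentially the protein we started in. We are also steered by local interaction energy, which leaves out entropy and much of the cost of changing hydration. That favours channels that are already open and could hide a gated route. It matters greatly for natural exit rates and proportions, but much less for nominating candidates, provided we haven't torn the protein open on the way.

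So we can conclude that this channel is the dominant exit under this steering protocol, for this inhibitor and starting structure, and is the leading candidate for the real route. The observed share is 80%, with a 95% interval of roughly 56–94%, and the other exits remain secondary candidates. That meets the aim with the search settings as they stand. We shouldn't present 80% as the share of spontaneous dissociations, which would need free energy or kinetic calculations.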